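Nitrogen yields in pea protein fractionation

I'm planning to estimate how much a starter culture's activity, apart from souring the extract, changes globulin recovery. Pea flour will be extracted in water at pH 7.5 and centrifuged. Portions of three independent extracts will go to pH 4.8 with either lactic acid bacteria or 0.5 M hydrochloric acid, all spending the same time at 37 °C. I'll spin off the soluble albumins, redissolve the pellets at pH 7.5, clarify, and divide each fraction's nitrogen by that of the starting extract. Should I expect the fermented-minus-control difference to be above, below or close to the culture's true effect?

If I follow a globulin molecule, it starts charged and soluble, loses its net charge as the pH falls, and aggregates near 4.8. Would it notice lactate instead of chloride? At roughly tens of millimolar, both are mild monovalent anions. They would have to alter solubility appreciably at the same pH, and I expect only a small shift.

Its wait differs too. With hydrochloric acid it may spend hours precipitated, while fermentation brings it down gradually. But 37 °C is far below its unfolding temperature, so with well-stirred acid addition it should mostly redissolve in either case. Any clipping by bacterial proteases persists, and that belongs to the effect being sought.

The bacteria, meanwhile, take up nitrogen and land in the same pellet, where they could pass for globulin. At pH 7.5, though, the globulin dissolves while the cells stay intact and leave during clarification. They hold roughly a few percent of the nitrogen at most, so slight carryover hardly matters.

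I expect the difference to be close to the culture's true effect, provided clarification is hard enough to pellet bacteria. Adding the acid in steps that track the fermentation would tighten the comparison if the effect proves very small.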